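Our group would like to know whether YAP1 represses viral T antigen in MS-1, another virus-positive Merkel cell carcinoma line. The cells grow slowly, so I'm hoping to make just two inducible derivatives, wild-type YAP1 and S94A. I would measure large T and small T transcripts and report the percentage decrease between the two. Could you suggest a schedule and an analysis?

Budget for a third derivative carrying GFP in the same vector. In MKL-1, S94A raises T antigen while wild type lowers it, so comparing them directly overstates repression. Whether MS-1 behaves that way is an open question, and you can't assume the mutant does nothing there.

As a starting schedule, give biological replicates of all three lines 2 μg/mL doxycycline, alongside untreated cultures. Collect RNA on day 3, replenish medium and doxycycline in the remaining induced flasks, and blot for large T on day 6 to back up the qPCR.

Calculate wild type over induced GFP and S94A over induced GFP. If untreated levels vary between lines, subtract GFP's log2(induced/uninduced) from each construct's. A response in the GFP line itself points to doxycycline or overexpression.

S94A will test the requirement for TEAD binding whatever happens. Accept it as your T antigen baseline only if it closely tracks GFP in MS-1, and otherwise report both constructs against GFP.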